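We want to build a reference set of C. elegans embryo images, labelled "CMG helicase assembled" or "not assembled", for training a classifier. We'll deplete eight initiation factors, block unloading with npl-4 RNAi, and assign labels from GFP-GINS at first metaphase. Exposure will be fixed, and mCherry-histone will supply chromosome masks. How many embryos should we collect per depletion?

Outlining chromosomes with little GINS would ordinarily be a concern, but your histone channel handles that.

Before counting embryos, notice that your labels describe an event long finished when you take the picture. Something that forms and then disappears gets recorded as never having formed. Blood progenitors made from dog stem cells, for instance, emerge around day seven and can be gone by day nine.

Your equivalent is CMG that assembles but never fires. SLD-2 depletion allows GINS recruitment yet leaves little at mitosis, perhaps because inactive complexes are less stable. More embryos would only multiply false "not assembled" labels.

Omit npl-4 RNAi and film the female pronucleus from the end of meiosis II. Either defect prolongs condensation. If those chromosomes lack GINS, with licensing and nuclear GINS normal, label assembly as failed. If GINS persists, suspect failed activation and confirm CDC-45 is there too. Pilot untreated, cdc-45 RNAi and mcm-10 deletion embryos, and set your sample size from the spread of their chromosome-to-nucleoplasm ratios.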